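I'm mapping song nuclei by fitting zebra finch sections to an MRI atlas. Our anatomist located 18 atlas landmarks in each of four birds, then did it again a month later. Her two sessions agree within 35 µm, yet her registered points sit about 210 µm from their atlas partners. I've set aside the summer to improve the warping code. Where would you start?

Her 35 µm agreement shows only repeatability. She could choose the same wrong section twice and account for most of that 210 µm.

Before changing code, make tilted atlas slices with realistic distortions and altered contrast, recording every transform. Let her mark them blind, picking sections herself, and register them as usual.

Report three distances. Hers runs from each atlas landmark to her mark under the true mapping. The code's runs between true and estimated mappings of the exact landmark position. The combined distance uses her registered mark. If hers approaches 210 µm, your score probably cannot detect better code, although simulated code error will be optimistic.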